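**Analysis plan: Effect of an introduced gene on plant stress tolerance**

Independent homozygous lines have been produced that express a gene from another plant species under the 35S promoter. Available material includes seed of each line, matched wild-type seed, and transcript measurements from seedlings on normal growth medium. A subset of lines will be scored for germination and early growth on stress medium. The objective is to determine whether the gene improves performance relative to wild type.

The usual first choice would be to advance the strongest expressers on normal medium. That assumes their expression continues during treatment, yet stress can alter both transcription and RNA turnover. A useful gene may show no benefit if its transcript disappears. Selection will therefore rest on expression under the stress itself.

**Sampling.** All lines and wild type will be grown on control and stress media, in at least three independent pools per condition. Dose, stage and timing will match the tolerance assay, with germinating seed collected during the scoring window. To account for delayed development, stage-matched seedlings will also be sampled after 24 hours of stress or mock treatment.

**Selection.** Reference genes will be checked for stability under treatment. We will compute ΔCt = Ct(transgene) − mean Ct(references) and advance the lines with the lowest stressed ΔCt. Retention, defined as 2^−(ΔCt under stress − ΔCt in control), will accompany every phenotype. Values near one indicate stability, and declines will be assessed against biological replicate variation.

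**Interpretation.** An isolated decline suggests an insertion effect, and that line will be replaced. A decline shared by independent lines implicates the construct and makes a negative tolerance result inconclusive. Transcript loss alone would not explain performance below wild type.

**Follow-up.** Only a shared decline will trigger testing of an unrelated reporter with the same promoter and terminator. If it remains stable, we will search the transgene for complementarity to host stress-induced microRNAs, regardless of their known targets, and generate lines with synonymous changes at candidate sites. Original lines, recoded lines and wild type will be compared together in both conditions for transcript persistence, downstream gene expression and tolerance.

**Limitations.** Supporting evidence is narrow and concerns salt, so the frequency of such losses is unknown. Recovery after recoding would not prove microRNA cleavage, because codon changes and new insertion sites can also affect expression.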